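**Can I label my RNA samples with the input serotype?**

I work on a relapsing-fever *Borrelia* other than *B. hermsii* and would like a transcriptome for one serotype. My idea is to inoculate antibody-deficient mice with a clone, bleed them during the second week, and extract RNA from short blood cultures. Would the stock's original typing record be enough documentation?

**Accepted answer:** No, you need to type what you harvest. *B. hermsii* changes serotype by gene conversion without antibody, and most day-10 cultures from SCID mice given a heavy dose of strain DAH are detectably mixed. If your species switches on a similar timescale, your libraries would average over more than one serotype.

Take the inoculum, plus blood from a few animals at about day 3 and at your intended endpoint. Extract DNA from each both immediately and after growth in medium. Amplify your species' expression locus, then look for additional restriction fragments and superimposed sequencing peaks. A deliberate blend of two serotypes will show what minority you can detect.

If variants turn up only at the endpoint, an earlier bleed is the first remedy to try, as long as it gives enough RNA. If they are already in the stock, try recloning, and if they show only after culture, try less time in medium.

Keep animals separate, and submit only RNA whose matching DNA meets your purity threshold.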